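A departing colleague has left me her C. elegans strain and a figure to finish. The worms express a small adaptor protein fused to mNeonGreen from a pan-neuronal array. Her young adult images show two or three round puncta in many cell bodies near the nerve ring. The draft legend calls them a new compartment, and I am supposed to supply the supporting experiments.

My first thought was to inject less DNA and flip the tag, but both could leave an artefact intact. Unfused mNeonGreen forms largely immobile foci in these cell bodies, even though it is monomeric in vitro. They are prominent from arrays and fainter at single copy. The evidence is narrow and involves no fusions, so I must test ours before dismissing anything.

Two experiments matter most. I need mNeonGreen alone, with her promoter and expression level, in the same neurons at the same age. I will compare the size and frequency of foci without saturating the detector. I also need the adaptor fused to monomeric EYFP, since that tag stays diffuse even when overexpressed. I must confirm A206K and compare both fusions at single copy, so that dose cannot explain a difference. Our mCherry plasmid will not help, because mCherry aggregates too.

Photobleaching cannot settle this, as real stable structures may also recover poorly. The legend will say "possible tag aggregates" until the puncta survive the swap, are absent from the control, and agree with antibody staining.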